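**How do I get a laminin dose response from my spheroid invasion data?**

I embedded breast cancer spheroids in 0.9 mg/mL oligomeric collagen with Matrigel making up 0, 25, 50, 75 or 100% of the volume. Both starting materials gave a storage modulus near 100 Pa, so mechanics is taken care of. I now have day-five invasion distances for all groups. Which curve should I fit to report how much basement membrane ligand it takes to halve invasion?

**Best answer**

Hold off on fitting, because your axis probably tracks mechanics as well as ligand. With these stocks, expect the storage modulus, G′, to hold at 25% Matrigel and drop below both pure gels at 50% and 75%.

Each ingredient dilutes the other, and stiffness falls faster than concentration. Collagen at half strength is roughly four to eight times softer. Its fibrils also lose connections, while the diluted Matrigel contributes too little to cover the loss.

You can check this with cell-free gels.

1. Work out what the spheroids were sitting in. Your three mixtures contained 0.68, 0.45 and 0.23 mg/mL collagen.

2. Estimate the effect of dilution alone as G′(f) = Gc(1−f)^a + Ge·f^b, where f is the Matrigel fraction and Gc and Ge are the pure collagen and Matrigel moduli. Get a and b from log-log fits to each material's dilution series. Provisionally setting both to two gives about 50 Pa at the midpoint. This estimate is unvalidated and can overstate softening at 25%.

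3. Most importantly, measure every composition at least in triplicate, using the Matrigel lot from your assay. Polymerise on the rheometer for 30 minutes at 37 °C and read G′ at 1 Hz and 1% strain. Readings above the estimate suggest reinforcement, and readings below it suggest interference.

4. Compare fibril length and branching by confocal reflection against collagen diluted equally with buffer. Pure Matrigel will show no fibrils.

5. Report invasion in any softened group as confounded, since ligands, stiffness and connectivity changed together. For the dose response, repeat the assay with a stronger collagen stock, keeping final collagen constant. Measure those gels too, because Matrigel may now stiffen them.

Evidence for the dip's exact position is thin, and your materials may shift it. Until you have checked, a fitted halfway value cannot be attributed to laminin.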